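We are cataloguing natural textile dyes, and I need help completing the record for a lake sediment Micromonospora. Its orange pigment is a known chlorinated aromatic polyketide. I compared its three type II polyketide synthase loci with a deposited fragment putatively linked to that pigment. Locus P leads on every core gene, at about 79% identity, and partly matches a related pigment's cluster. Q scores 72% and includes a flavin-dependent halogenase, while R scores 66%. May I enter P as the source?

Entering P now could attach the dye to the wrong genes, an error that later annotations would copy. Conserved core genes mainly record ancestry, and neither a putative fragment nor a partial database hit settles the product. The chlorine points toward Q.

List the enzymes needed for the pigment's distinctive features, then search the entire genome with characterized examples using tblastn. Include halogenases that act on aromatic polyketides, and favor full-length hits that lie together. If Q alone has that set plus a ketosynthase, chain length factor and acyl carrier protein, record it as the provisional source of the entire pigment. Do not retain P as the backbone supplier merely for its score. If the tailoring genes fail to separate the loci, write "unresolved."

This clue has a thin, mixed record and may not carry over to Micromonospora. Check it by comparing expression of all three loci in orange and unpigmented cultures, then disrupting and complementing the ketosynthase that tracks the dye. Expression in another host, with and without an activator, tests sufficiency.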